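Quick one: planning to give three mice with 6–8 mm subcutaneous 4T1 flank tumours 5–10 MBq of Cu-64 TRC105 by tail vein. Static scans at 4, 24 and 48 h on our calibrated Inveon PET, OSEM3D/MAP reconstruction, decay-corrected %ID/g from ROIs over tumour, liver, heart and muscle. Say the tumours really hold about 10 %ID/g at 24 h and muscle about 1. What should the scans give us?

The main question is whether blurring moves enough signal out of these tumours to matter. Copper-64 has a short positron range, and an Inveon with this reconstruction resolves roughly 1.5 mm, so a 6–8 mm tumour is four to five resolution widths across. Its centre should recover nearly the full concentration. A region drawn to the anatomical edge will lose roughly 15–25%, but halving the reading would take a much smaller or flatter tumour. Spill-in should be slight on the flank, provided the regions avoid the liver and kidneys, and muscle is sampled away from hot organs.

Decay is the other possible limit. With a 12.7 h half-life, about 27% of the activity remains at 24 h and 7% at 48 h. Even so, a tumour of roughly 0.2 g holds some 25–55 kBq at 24 h, which is ample for a static scan of ordinary length. The 48 h images will be noisier, particularly in muscle, and will benefit from a longer acquisition.

The 24 h scans should therefore read close to the true values: roughly 8–10 %ID/g in tumour, about 1 in muscle, and a clearly visible tumour with a ratio of roughly 8–10 to one. Interior regions will give the upper end, while generous outlines or omitting attenuation correction will give somewhat less. The heart signal, which is mainly blood, should fall from 4 to 48 h, the liver should stay prominent, and the tumour will probably rise up to 24 h and then level off.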